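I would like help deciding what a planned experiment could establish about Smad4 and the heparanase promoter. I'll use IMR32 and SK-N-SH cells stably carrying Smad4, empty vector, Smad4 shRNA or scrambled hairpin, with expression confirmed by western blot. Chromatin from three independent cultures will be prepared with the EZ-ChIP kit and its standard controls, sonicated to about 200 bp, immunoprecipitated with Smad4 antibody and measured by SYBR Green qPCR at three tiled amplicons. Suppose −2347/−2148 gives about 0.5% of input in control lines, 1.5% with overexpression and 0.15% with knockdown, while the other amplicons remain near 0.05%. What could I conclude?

You could conclude that Smad4 occupies the heparanase promoter at or near −2347/−2148 in both lines, and that occupancy follows Smad4 abundance.

Chromatin sticking to beads or antibody can produce a ChIP signal, but it would not triple with overexpression and fall by 70% with knockdown at one amplicon while the others stayed flat. Your control signal is also tenfold above those neighbouring regions, and the kit's IgG control measures that background directly. Fragments of about 200 bp place the association within a few hundred bases. Occupancy includes binding through a partner protein, and whether it raises or lowers heparanase transcription is a question for expression or reporter measurements.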